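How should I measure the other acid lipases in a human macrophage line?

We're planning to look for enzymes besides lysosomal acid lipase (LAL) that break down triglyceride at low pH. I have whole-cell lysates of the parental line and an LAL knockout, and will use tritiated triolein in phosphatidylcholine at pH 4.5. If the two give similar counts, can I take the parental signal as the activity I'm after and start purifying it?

Your counts come from fatty acid released by every lipase active in the tube, and the emulsion influences how much each contributes. Two lysates can therefore reach the same total with different enzymes. In liver lysosomal preparations on phosphatidylcholine (PC) alone, knockouts can match wild type even though most wild-type activity is sensitive to an LAL inhibitor. This hasn't been established for macrophage lysates, so check before you risk purifying LAL itself.

Make two batches of 300 µM labelled triolein, one with 45 µM PC and one with 45 µM PC/phosphatidylinositol (3:1 molar). Assay both lines on each, with vehicle or 20 µM Lalistat 2 to inhibit LAL. Add a parallel tube with 20 µM orlistat to see how much a broad lipase inhibitor removes.

If the negatively charged phosphatidylinositol separates the lines better, use it whenever you need to demonstrate the knockout. For your purification, look at the parental lysate on PC. If Lalistat barely affects it, PC is sufficient. If the counts drop substantially, include Lalistat and follow the activity that survives.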